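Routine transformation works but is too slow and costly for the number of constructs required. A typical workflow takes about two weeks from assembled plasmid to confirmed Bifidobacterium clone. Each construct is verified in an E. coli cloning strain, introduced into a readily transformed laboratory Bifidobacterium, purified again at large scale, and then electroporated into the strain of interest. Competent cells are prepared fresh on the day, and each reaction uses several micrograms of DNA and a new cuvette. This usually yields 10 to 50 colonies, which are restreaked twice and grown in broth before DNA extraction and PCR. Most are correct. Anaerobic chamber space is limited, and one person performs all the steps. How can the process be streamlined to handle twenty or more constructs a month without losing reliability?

I would replace the intermediate Bifidobacterium with dam/dcm-deficient E. coli, switch to frozen competent cells, and run constructs in weekly batches of six. That passage is probably your largest delay, and it may also be costing you colonies. Restriction systems differ even within a species, so another strain's methylation can leave the target's sites unprotected and may attract enzymes that cut methylated DNA. Keep verifying constructs in your cloning strain, then retransform into the deficient host for the prep.

The effect depends on the strain pair, so first compare two or three constructs prepared from the intermediate, your usual E. coli and the dam/dcm-deficient E. coli, using equal DNA amounts and one batch of target cells. If either direct route reliably gives five or more colonies, drop the passage. If neither does, keep it only if it beats unmethylated DNA, and sequence the target's methylome, so that you can remove the recognized sites from your shared backbone or express the relevant methyltransferases in E. coli. A restriction-deficient derivative of the target itself, with its methylation intact, would also be a good donor.

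Prepare a large batch of cells in your usual buffer with 10 to 15% glycerol, and store single-use 50 µL aliquots at −80 °C. Compare them with fresh cells before committing, since some strains freeze poorly. If yours does, make one fresh batch for each week's constructs. Include a reference plasmid and a no-DNA control in every session.

You only need two or three good clones, so try 0.5, 1 and 2 µg of DNA and use the lowest dependable amount, plating the entire recovery. This may let a miniprep or midiprep replace the large preparation. Keep using new cuvettes for different constructs, because a mix-up costs more than they do.

Screen three colonies per construct by colony PCR, streaking each onto selective agar at the same time. Use a brief alkaline or bead lysis if boiling is unreliable. Confirm one isolated colony from that streak, since leftover electroporation DNA can give false positives on the original plate, then grow it for freezing. Keep whole-plasmid sequencing at the E. coli stage and reserve second restreaks for mixed results.

Move plate incubations into anaerobic jars, saving the chamber for recovery and prereducing media. Without the passage, expect roughly eight to ten days per batch, and overlapping batches should give you about 24 constructs a month.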